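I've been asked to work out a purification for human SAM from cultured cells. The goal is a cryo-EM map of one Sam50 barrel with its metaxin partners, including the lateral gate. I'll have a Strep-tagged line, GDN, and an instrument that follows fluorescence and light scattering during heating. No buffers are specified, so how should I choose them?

What strikes me is that this protein's job is to grip strands of other proteins, and I'm about to remove its surroundings. A binding surface deprived of its normal setting may settle for an identical surface nearby. The product can be stable and pure while still being an artefact.

The fungal complex behaves like this, joining barrel edges to give inverted pairs with open gates. The human one may not, but if it does I could mistake a consequence of pairing for its normal state. I'll check a plain pilot prep by blue-native PAGE.

If pairs appear, my first candidate is 200 mM arginine, which moves fungal SAM toward single copies, probably by softening nonspecific contacts. To find others, I'll heat pilot protein with additives from 20 to 95 °C at 1 °C per minute, tracking aggregation and unfolding alongside buffer and water controls. That only makes a shortlist, and purification may need less additive than the screen does.

Each candidate goes into a fresh extraction before the detergent, stays through washing and elution, and is left out at size exclusion. I'll compare the concentrated products on blue-native gels, then adopt the lowest dose giving mainly single complexes with the metaxins still attached.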